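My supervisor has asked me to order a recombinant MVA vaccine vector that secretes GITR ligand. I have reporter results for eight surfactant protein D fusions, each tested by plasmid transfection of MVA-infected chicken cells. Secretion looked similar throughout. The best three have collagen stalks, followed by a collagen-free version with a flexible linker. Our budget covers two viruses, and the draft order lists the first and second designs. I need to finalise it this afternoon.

Both designs on the order contain collagen, so they could fail together. Such fusions can win a transfection screen yet express poorly from the viral genome, despite unchanged cassettes and cells. That risk is plausible but untested in MVA. I will keep the winner and replace the runner-up with the collagen-free linker version. When both viruses arrive, I will infect production cells at matched multiplicity and harvest time, then measure the dilution factor giving a fixed, unsaturated signal. The reproducibly higher value decides, provided replication matches the empty vector.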